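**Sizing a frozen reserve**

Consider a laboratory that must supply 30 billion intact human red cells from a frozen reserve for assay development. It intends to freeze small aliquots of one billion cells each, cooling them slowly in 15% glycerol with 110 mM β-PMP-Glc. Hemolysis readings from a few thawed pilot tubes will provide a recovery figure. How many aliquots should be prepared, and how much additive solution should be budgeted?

A recovery figure comes from mixing cells with medium, freezing and thawing them, and measuring the share of hemoglobin released. It therefore reflects the handling before cooling as well as the recipe. In this medium, tubes frozen directly or after up to 10 minutes on ice retain only about a fifth of their cells. Tubes held for 5–10 minutes at room temperature retain about half, while glycerol by itself preserves roughly a third.

The number of aliquots is N = required cells / (cells per aliquot × recovery), where recovery is one minus fractional hemolysis. A recovery of 0.5 calls for 60 aliquots, and a recovery of 0.2 calls for 150. Conventional cold handling would thus consume two and a half times as much blood and additive.

Pilot tubes, their glycerol controls and the reserve itself should all receive the same timed 5–10 minutes at room temperature. Prepare them in staggered groups, because recovery declines again in tubes left for 30 minutes. Budget cells and solution for about 60 aliquots plus a working margin, and set the final count from the pilot handled this way.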